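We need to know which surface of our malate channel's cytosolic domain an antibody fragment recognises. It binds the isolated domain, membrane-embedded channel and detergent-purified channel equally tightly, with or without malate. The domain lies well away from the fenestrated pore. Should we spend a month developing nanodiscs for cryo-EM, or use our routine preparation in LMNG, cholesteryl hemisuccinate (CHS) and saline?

People usually fear that detergent will distort the epitope, but your equal affinities answer that.

There is also a stabiliser in constant local excess, and these can occupy sites meant for something else. Acetate buffer, for instance, binds a vesicle coat's cargo pocket and possibly masks a drug's effect there. In your channel, CHS may well put its succinate into the malate sites and favour a lipid-plugged pore.

To mislead you, however, it would have to alter the thing you are asking about. Your fragment binds just as well when the entire pore is missing, so the pore's state cannot decide which surface it recognises.

Use the routine preparation, CHS included. Add a modest excess of fragment, isolate the complex by size exclusion, and focus refinement on the cytosolic domain and its bound fragment.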